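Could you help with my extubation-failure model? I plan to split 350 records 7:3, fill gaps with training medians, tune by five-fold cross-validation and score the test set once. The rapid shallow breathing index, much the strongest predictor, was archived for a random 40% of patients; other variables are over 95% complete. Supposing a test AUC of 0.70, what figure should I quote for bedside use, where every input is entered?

Median filling ignores uncertainty and correlations between variables, but medians taken from training data leak nothing into the test set. The AUC therefore fairly measures this pipeline on similarly incomplete records.

The larger issue is that bedside records will differ. About 60% of test patients receive the same value for the strongest predictor, whereas every bedside patient has a real one. AUC compares failure–success pairs, and only 16% of test pairs have the index measured in both patients, while 36% have it in neither. Imputing training and test data alike does not cancel this loss. Because archiving was random, the model can still learn the index's effect from about 98 training patients and then apply it to everyone at the bedside. As a rough illustration, if the other variables alone give 0.60–0.65, a mixed AUC of 0.70 implies about 0.76–0.82 with complete inputs.

Bedside AUC is therefore likely to exceed 0.70, which should be quoted only as performance with the index 60% imputed. The bedside figure needs its own estimate from patients with a measured index. The test set holds only about 42, with few failures, so use nested cross-validation, score held-out predictions for the roughly 140 measured patients, and quote that AUC with its confidence interval.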